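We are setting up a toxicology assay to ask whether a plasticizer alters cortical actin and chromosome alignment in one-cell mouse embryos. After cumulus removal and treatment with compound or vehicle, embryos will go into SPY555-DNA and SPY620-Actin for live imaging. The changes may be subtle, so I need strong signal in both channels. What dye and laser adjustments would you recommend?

Raising dye concentration or laser power is the usual route, but both can perturb division and mimic toxicity. Instead, dissolve the zona in acid Tyrode's before staining, retrieving the embryos promptly and rinsing repeatedly in KSOM. Despite the probes' small size, this reportedly brightens zygotes considerably. Support is limited to one laboratory, so confirm it against intact siblings under matched, unsaturated imaging. Strip compound and vehicle groups identically, or preparation could masquerade as a chemical effect. Establish exposure on stripped embryos, as values from intact ones may clip the signal.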